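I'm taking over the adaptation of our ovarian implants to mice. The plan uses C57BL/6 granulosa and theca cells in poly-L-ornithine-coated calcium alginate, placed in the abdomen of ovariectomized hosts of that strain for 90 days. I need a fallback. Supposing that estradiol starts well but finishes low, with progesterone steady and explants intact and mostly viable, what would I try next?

That outcome would mean losing one function from cells that had survived a long stay in a biomaterial. In such cases the environment is worth examining, because a matrix can be transformed in the body without ever breaking. Loading more cells would leave that problem in place.

For me, the environment is the calcium gel. In rats, coated omental capsules can show estradiol falling from around day 40-60 while progesterone holds and gonadotropins stay suppressed. They can look calcified, although that isn't proven to be the cause. If mice behave similarly, I could waste a cohort on cell dose or on preventing luteinization. This is only a suspicion, since I'm changing species and even the rat results differ among labs.

I'd therefore change the crosslinker first. Strontium chloride can prevent the fall in rats, on sparse evidence. I'll pilot its concentration for capsule integrity, viability and secretion, then run it against otherwise identical calcium capsules, with matching empty controls. I'll measure estradiol weekly through day 90 and stain early and late explants with von Kossa. If the calcium gel is responsible, only that group should decline. If both do, I'll turn to oxygen supply, cell loss and luteinization.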